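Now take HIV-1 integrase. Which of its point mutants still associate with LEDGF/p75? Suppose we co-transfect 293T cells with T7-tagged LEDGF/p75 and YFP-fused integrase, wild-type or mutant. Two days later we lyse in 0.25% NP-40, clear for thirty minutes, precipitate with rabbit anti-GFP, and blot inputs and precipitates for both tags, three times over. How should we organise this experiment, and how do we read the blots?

We run every mutant beside wild type and unfused YFP, all with T7-LEDGF/p75, and score a mutant as still associating when it recovers a T7 band clearly above the YFP lane. Might LEDGF/p75 simply stick to YFP, antibody or beads? Those are shared by every sample, so stickiness cannot readily explain differences between mutants, and a clean YFP lane settles the matter. We check the inputs for comparable soluble LEDGF/p75, then divide precipitated T7 signal by precipitated YFP-integrase and express it relative to wild type across the three repeats. Similar ratios mean retained association, lower ratios mean weakened association, and background signal despite good integrase recovery means no detectable association.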